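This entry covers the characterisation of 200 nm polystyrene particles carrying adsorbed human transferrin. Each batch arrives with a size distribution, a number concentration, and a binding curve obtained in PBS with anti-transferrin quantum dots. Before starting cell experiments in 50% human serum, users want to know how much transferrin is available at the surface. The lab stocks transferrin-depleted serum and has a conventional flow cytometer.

1. Run PBS and 50% depleted serum side by side. Expect serum to leave only 5–20% of the fluorescence, so PBS alone greatly exaggerates availability. Screening by loosely bound proteins is the likely, but unproven, cause.
2. Begin near 10¹¹ particles/mL and increase until side scatter clears the blank. Single particles disappear into noise, whereas this concentration puts 200 in a 2 pL illuminated volume.
3. Set thresholds on probe-only medium, then fix concentration, flow and gains, because every event sums many particles.
4. Titrate probe in each medium, shaking for an hour at 37 °C. Read without washing, which would undo the screening.
5. Fit blank-subtracted means to F = Fmax·cʰ/(Kʰ + cʰ), with probe concentration c, half-saturation K and slope h. Compare Fmax values, which reflect average antibody access.
6. Wash serum-exposed particles and label them in PBS. Recovery shows that the transferrin stayed.
7. Transfer labelled, washed particles into serum. Unchanged brightness excludes optical interference.
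8. Assay leftover free transferrin, because competition would also pass both controls.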